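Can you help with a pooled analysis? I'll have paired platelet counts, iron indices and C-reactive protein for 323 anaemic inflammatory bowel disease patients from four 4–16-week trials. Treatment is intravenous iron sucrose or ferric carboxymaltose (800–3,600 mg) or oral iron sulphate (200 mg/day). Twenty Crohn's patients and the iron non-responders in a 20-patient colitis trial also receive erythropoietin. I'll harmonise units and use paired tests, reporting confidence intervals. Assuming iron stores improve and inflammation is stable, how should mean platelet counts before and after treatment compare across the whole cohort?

Mean platelet count should be lower after treatment. Iron deficiency commonly raises platelet production, probably in part by steering shared marrow progenitors towards megakaryocytes, and restoring iron reverses this. Four to sixteen weeks is long enough to see it, since platelets circulate for only about 7 to 10 days. With inflammation stable, the other main driver of thrombocytosis in these patients is held roughly constant.

The erythropoietin is the thing that could complicate this. It can raise platelets modestly, particularly if it uses up available iron, while a strong red-cell response can sometimes lower them. However, it goes to at most 40 of your 323 patients, about 12%, and fewer if some of the colitis patients respond to iron alone.

For a rough sense of scale, suppose the other 283 patients fall by an average of 50 × 10⁹/L. The 40 recipients would need an average rise of about 350 × 10⁹/L to cancel that, which is implausible in people also receiving iron. If they showed no fall at all, the pooled decrease would still be about 44 × 10⁹/L. Conversely, for erythropoietin to create a pooled fall of 50 on its own, its recipients would have to drop by about 400 × 10⁹/L, close to a typical patient's entire starting count. It could shift your estimate a little, but it cannot realistically produce or erase a change of that order.

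The expectation of a fall therefore holds. I would anticipate a mean decrease of roughly several tens × 10⁹/L, with the largest drops in patients who start with thrombocytosis and marked iron deficiency, and little change in many who start well within the normal range. With 323 pairs, the confidence interval for a change of that size should comfortably exclude zero.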